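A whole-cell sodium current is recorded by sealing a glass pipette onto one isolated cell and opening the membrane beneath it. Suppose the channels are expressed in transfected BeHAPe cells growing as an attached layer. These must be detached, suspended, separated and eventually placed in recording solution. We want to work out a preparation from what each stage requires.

BeHAPe membranes bleb readily, whereas a gigaohm seal needs a smooth surface. Each trigger therefore dictates a step.

Fresh medium promotes blebs, so wash, suspend and plate in filtered medium conditioned by a week of confluent culture, started well beforehand. Shear promotes them too, so separate cells through 10 µm mesh, whose pores are roughly one cell across, and keep pipetting minimal. Morphology deteriorates in bath solution, so allow each dish about 30 minutes there.

Lift with Versene the day before recording. That choice is working practice, with no reported comparison against trypsin or same-day plating.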